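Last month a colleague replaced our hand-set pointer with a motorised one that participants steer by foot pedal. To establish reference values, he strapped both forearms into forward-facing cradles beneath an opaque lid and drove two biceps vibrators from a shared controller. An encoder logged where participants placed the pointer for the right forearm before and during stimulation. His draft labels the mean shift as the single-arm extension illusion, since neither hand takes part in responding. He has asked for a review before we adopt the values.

Turn the left cradle outward and give each vibrator its own switch before collecting reference values. Pedals free the hands, but the left arm still contributes to where the right one feels. With parallel forearms, stimulating both biceps lowers the illusion by roughly a fifth, or 2–3°, probably because the brain partly compares their spindle signals. The draft values are therefore likely to be too small.

The rig can be validated as follows.

1. Use two left-arm postures, parallel and rotated outward about 90° at equal elevation. This matters most, because rotation should remove nearly all the influence.
2. In each posture, run the left vibrator on and off, always vibrating the right. Randomise at least three repeats of each condition.
3. Begin trials with a three-second contraction of both arms' flexors at 30–50% effort, at the test angle, to standardise spindle history. Log a baseline, vibrate at 70–80 Hz and about 1 mm for 30 seconds, and log another judgement before switching off.
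4. Rest until baselines recover, since much of the illusion can persist half a minute later.
5. With angles measured above horizontal, subtract the vibrated reading from baseline. Then calculate each person's one-arm minus two-arm illusion in each posture. Test the posture-by-vibration interaction with repeated measures, sizing the sample for 2° from pilot variability in those paired differences.
6. Have participants point to the vibrated left arm in both postures. Similar illusions suggest that rotation has not weakened the stimulus.
7. Finally, vibrate both parallel arms, take a judgement, and either stop or continue left vibration for 30 seconds before another. Stopping should give about 3° more perceived extension than continuing, which controls for drift.

These sizes rest on narrow evidence from young men's right arms, so take the reference values from your own validation.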